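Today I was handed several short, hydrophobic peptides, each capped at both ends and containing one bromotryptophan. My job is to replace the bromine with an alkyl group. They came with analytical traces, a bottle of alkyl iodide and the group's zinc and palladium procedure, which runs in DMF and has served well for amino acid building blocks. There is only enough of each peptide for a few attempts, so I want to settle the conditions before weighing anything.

My first question is whether these dissolve. Greasy peptides that dissolve poorly in DMF tend to stall and shed bromine, and I cannot count on warming to save them. I will test each at reaction concentration. Any that stay cloudy go into anhydrous 3:2 DMF/DMSO, with dissolution checked again. DMF stays the larger share because neat DMSO seems to couple less well. Those proportions are only lightly tested, so I will try a small 3:1 run too, choosing by LC-MS product area, since bromide consumption also counts debromination.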